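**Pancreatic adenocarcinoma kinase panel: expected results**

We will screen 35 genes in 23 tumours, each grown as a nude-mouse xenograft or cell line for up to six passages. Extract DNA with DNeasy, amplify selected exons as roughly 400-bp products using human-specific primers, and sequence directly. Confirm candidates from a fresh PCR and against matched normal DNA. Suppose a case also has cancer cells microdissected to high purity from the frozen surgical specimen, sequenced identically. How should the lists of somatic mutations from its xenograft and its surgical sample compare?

Direct sequencing detects variants making up roughly 15 to 20% or more of the alleles, so both lists will mainly contain mutations shared by most cancer cells. The abundant stroma of pancreatic tumours could hide these, but microdissection removes most of it from the surgical sample. In the xenograft, human stroma is largely replaced by mouse cells, whose DNA the human-specific primers should not amplify. Both templates are therefore effectively high-purity tumour.

Engraftment and passage could select a subclone or allow new mutations to arise. To change the list, however, a mutation must fall within this tiny fraction of the genome and reach a detectable frequency. Across selected exons of 35 genes and at most six passages, that should be uncommon, and early driver mutations will already be shared throughout the tumour. Fresh PCR and matched normal DNA deal with polymerase errors and inherited variants.

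The two lists should be identical or nearly so, and probably short or even empty for a kinase panel. Mutations found in the xenograft should generally be present in the surgical specimen, although peak heights may differ because of residual normal cells or copy-number changes.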